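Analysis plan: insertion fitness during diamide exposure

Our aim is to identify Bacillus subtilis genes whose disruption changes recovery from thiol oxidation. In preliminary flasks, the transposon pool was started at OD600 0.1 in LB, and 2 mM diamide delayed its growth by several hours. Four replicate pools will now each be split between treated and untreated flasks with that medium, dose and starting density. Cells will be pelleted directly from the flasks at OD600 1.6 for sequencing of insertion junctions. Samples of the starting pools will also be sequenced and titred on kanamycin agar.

Junction counts arise from mutants growing together in a shared liquid, with each mutant's fraction of the reads tracking its fraction of the population. Those that resume growth earlier or divide faster contribute more DNA at harvest.

A dose chosen in broth becomes unreliable when it is used to select colonies on diamide agar, where isolated cells may tolerate only about a tenth as much, probably because they lack a population to help consume it. In this design, both dose finding and selection take place in flasks at the same density, and agar serves only to titre untreated cells. We will therefore keep 2 mM and apply a conventional pooled fitness analysis.

1. We will use the starting titres to confirm that each flask receives many cells per insertion, limiting chance losses.
2. Reads will be trimmed, aligned and counted by insertion site. Sites poorly represented in the starting samples will be excluded using a threshold fixed before treatments are compared.
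3. Counts will be summed by gene and normalised for sequencing depth.
4. For each replicate pair, the effect will be log2[(treated count + 1) ÷ (untreated count + 1)], using normalised counts. Both arms undergo about four population doublings, which helps separate diamide effects from general growth defects.
5. Raw gene counts will be tested in a negative binomial model with terms for treatment and replicate and an adjustment for depth. The false discovery rate will be controlled at 5%.
6. Genes will be prioritised when several independent insertions shift in the same direction.
7. Leading candidates will be rebuilt as clean deletions and compared individually with the parent in broth, using equal inocula, several diamide concentrations and time to OD600 0.5.

The scores will describe relative fitness in a mixed liquid culture containing diamide. They will not establish resistance to other oxidants or improved performance in a fermenter.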